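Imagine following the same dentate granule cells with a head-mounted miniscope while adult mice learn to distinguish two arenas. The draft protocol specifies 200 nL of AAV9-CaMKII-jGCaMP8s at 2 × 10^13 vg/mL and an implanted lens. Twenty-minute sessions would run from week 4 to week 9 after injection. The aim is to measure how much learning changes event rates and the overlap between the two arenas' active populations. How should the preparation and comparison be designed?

Start with how the signal is made. The virus makes granule cells produce an indicator, and that protein reports their calcium. A difference between early and late sessions therefore includes learning, time and anything the indicator does to the circuit.

That last contribution can be large. Full-dose AAV9-CaMKII delivery of jGCaMP8s or GCaMP6s to the dentate causes generalized seizures, often dozens per mouse, and some deaths. GCaMP6s in granule cells is sufficient, and it raises their excitability, which presumably sets off the seizures.

The first step is therefore to change the indicator or dose. Use GCaMP6f or, if a slow indicator is essential, dilute a 10^13 vg/mL stock of AAV9-CaMKII-GCaMP6s 1:50, giving 2 × 10^11 vg/mL, and inject 200 nL. Either nearly eliminates seizures over twelve weeks in adults without optical implants, and should help under a lens.

Next, both changes can reduce the signal, so confirm that individual cells give usable transients in the first implanted mice.

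Timing determines the monitoring. Without an implant, GCaMP6s seizures cluster at weeks 6–8 and then mostly subside, while with a fiber they can appear at weeks 2–4. Checks at the start and end can miss them, as can twenty-minute sessions. Record video, EEG and EMG in those first mice for 24–48 hours weekly, from week 2 through at least week 10. Compute 19–23 Hz EEG power in 5-second windows stepped by 2 seconds, flag excursions above 2–3 standard deviations, and confirm them by eye. Also inspect population fluorescence for a slow build-up, rapid rise, long plateau and decline. Analyze affected animals separately.

Finally, training and time since injection advance together. Image untrained controls at matching times, and estimate learning as the change in trained mice minus the change in controls.

For this project, replace the jGCaMP8s order with GCaMP6f and run the monitored pilot first.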